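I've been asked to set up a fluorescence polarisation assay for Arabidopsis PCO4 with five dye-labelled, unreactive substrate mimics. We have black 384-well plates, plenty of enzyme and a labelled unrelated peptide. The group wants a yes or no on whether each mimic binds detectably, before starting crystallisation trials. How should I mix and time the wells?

Ordinarily I'd let protein and ligand stand together before reading. That gives an enzyme time with a false substrate, which can leave its activity changed. PCO4 treated this way can turn over several times faster, probably through a conformational shift, so that inhibitors pass for activators. For a rate screen I'd add mimic and substrate together and test preincubation separately.

But that error needs binding to be inferred from a rate, and I'm observing the complex directly. The enzyme may well become primed, yet a peptide that primes it by binding is still a binder. The answer is yes either way.

I'll preincubate as usual. I'll titrate enzyme against a fixed, low concentration of each mimic, cover the plate, and read once the signal is steady. A concentration-dependent rise in polarisation, clearly above that of the unrelated peptide, will count as binding.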